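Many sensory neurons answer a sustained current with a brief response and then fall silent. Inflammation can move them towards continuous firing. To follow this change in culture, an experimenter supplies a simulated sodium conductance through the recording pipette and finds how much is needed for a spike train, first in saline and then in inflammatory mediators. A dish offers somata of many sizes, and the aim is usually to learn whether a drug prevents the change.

The most consequential decision is which cells to record. Small neurons are attractive because many are nociceptors, but they begin close to repetitive spiking. Mediators bring both size classes to a similar endpoint, so medium–large neurons travel much further. Expect their threshold to fall by roughly half to two-thirds, with an absolute signal several times that of small cells.

Select somata above 30 µm that spike transiently and can be converted by added conductance. From −65 mV, use two-second steps to locate rheobase within 50 pA. Increase the conductance, rechecking rheobase, until that stimulus evokes more than three spikes. This conductance divided by capacitance is g*. Repeat during exposure, restoring the voltage and finding rheobase afresh.

Calculate Δ = g*(before) − g*(during), and compare treatments with baseline taken into account. A cell that fires repetitively in mediators alone has g* = 0 and stays in the analysis, which rules out log ratios.

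These expectations rest on limited evidence and need a vehicle pilot. They do not mean that inflammation spares small neurons.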